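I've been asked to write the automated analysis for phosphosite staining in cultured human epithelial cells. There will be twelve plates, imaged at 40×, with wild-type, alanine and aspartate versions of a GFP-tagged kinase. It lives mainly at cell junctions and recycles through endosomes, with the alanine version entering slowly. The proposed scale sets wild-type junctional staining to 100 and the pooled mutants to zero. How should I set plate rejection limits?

Both ends of that scale assume that I know which samples contain the epitope. Yet a reversible mark may exist only during transit, whereas a built-in imitation goes wherever the protein goes. The supposed blank can then outshine the supposed standard.

If phosphorylation accompanies entry here, my 100 could be background and my zero could be inflated by the aspartate wells. The script would reject good plates, or even invert the scale.

This is only a suspicion in these cells, but wild type can be unstained at its richest site, probably because the phosphorylated pool is transient and elsewhere. A recognised mimic can stain at that site because phosphatases cannot clear it. I'll request a blot of wild-type, phosphatase-treated, alanine and aspartate proteins, then a pilot with and without a recycling block that visibly traps GFP. Negatives must receive the block too.

I'll keep the mutants separate and use distinct junctional and internal masks. If the pilot bears this out, limits will come from independent runs of mimic staining, trapped wild-type signal and treated negatives, with no minimum for untreated junctions.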